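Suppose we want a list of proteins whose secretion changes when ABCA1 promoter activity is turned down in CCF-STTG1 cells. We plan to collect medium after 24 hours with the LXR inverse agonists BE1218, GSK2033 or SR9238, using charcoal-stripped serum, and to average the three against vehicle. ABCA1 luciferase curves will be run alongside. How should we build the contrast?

Each reporter reading is a baseline, V, plus a signed drug effect. Subtracting vehicle isolates that effect, and dividing by the span up to the T0901317 maximum, T, scales it: score = 100 × (reading − V)/(T − V).

An average represents suppression only if its members score negative. Under these conditions GSK2033 and SR9238 do, but BE1218 scores positive despite its matching label and scaffold. Pooling all three would mix opposing treatments and distort the protein list.

Score your own curves first, build the contrast from negative ligands only, and analyse BE1218 separately as a partial activator.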